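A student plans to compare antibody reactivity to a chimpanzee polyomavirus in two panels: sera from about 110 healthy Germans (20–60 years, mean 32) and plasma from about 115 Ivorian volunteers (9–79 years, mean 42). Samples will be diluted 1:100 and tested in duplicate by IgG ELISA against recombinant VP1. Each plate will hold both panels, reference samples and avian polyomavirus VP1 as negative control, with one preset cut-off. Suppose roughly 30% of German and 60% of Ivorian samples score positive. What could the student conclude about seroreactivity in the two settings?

Suppose we reported this difference and it proved misleading, even though every plate looked fine. What could the controls have missed? Age is one candidate, since polyomavirus antibodies can accumulate through life and the Ivorian panel is ten years older on average.

Let's size that up. If 30% are positive by age 32 and acquisition is steady, we get a rate of roughly 1.1% per year among those still negative. That predicts about 37% at age 42, and we would not reach 60% until around 80. Many polyomaviruses are acquired mainly in childhood, which would flatten the adult trend further. Age could plausibly contribute several points, but explaining thirty would take an unusually steep rise in midlife. We can confirm this by comparing only the 20 to 60 year olds, in age bands.

Next we have serum against plasma, and possibly higher total IgG in the Ivorian donors. Serum and plasma normally agree closely at 1:100. General stickiness would have to carry nearly a third of one panel over the cut-off, and that should also show on the avian VP1. With that control low and both panels sharing plates, this is an unlikely explanation.

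What the avian control cannot see is antibody raised against a closer relative of the chimpanzee virus. That would still be real seroreactivity, but it limits what we can say about its source.

So the student can conclude that IgG reactivity to this VP1 is present in both panels and about twice as common in the Ivorian one. The gap is 30 percentage points, with a rough 95% interval of 18 to 42, and it should largely survive age adjustment. That fits greater exposure to this virus or an antigenically related one among these volunteers. It does not establish transmission from chimpanzees, identify the infecting virus or provide national prevalence figures.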